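A circular plasmid bearing telomere repeats can give plenty of colonies in normal yeast and almost none in a Pif1 helicase mutant, probably because the repeats hinder its maintenance. When that count is the denominator of a DNA repair score, the mutant's repair is overstated. A control that works in one circumstance need not work equally in another.

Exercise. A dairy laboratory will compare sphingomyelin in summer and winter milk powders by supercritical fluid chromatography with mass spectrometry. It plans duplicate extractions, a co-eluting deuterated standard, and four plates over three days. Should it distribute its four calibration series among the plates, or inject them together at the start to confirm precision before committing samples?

Solution. Calibrating only at the start tests the reference in one circumstance and trusts it in others. The labelled lipid corresponds to the control plasmid, and the days to the yeast strains, although no mechanism is shared. If the response ratio rises, whichever season runs last will look richer, and if it falls, poorer.

In LC-MS, sphingolipid slopes can drift for unknown reasons even with an exact labelled analogue. Swapping controls, as one would in yeast, is therefore no cure. On this related instrument drift is a suspicion to be tested, so distribute the series, one per plate. Randomise the seasons, add about six pooled quality controls per plate, and quantify from the nearest curve. Plot the slopes against time to reveal any drift, and check that corrected controls remain level.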